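When you compare crystals of related molecules, XPac and Mercury's Crystal Packing Similarity tool can each report a match that covers only part of the packing. This follows from the geometry of what they compare. XPac can match alternate molecules and report 3-D similarity, because that subset repeats in three dimensions even if the intervening molecules differ. For very anisotropic molecules, Mercury's default 15-molecule cluster can match completely within one double layer even if those layers stack differently. Relying on either result alone can therefore lead you to call different packings isostructural. How often this happens isn't established.

1. Run XPac on corresponding core atoms with the default settings. Inspect any 3-D match to confirm that it includes every molecule.
2. In Mercury, allow molecular differences and overlay 20 molecules, with tolerances of 20% on distances and 20° on angles. Pairing this overlay with XPac is workable, but isn't shown to give fewer false matches than either default test alone.
3. View the overlay and confirm that it extends beyond a double layer. If it does not, enlarge it to 30 molecules and look again. For larger molecules, these clusters can exceed a desktop computer's capacity.
4. Inspect borderline matches and near misses, because unsuitable cutoffs in either program can cause both. Compare the unit cells in a common setting and investigate any doubled axis.

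To check whether a 15-molecule match holds, overlay 15, 20 and 30 molecules at fixed tolerances, alongside a known isostructural pair that should match throughout. Accept your match if it stays complete, molecules beyond the double layer visibly superimpose, and XPac skips nothing. If it becomes incomplete, the count alone cannot distinguish different packing from unsuitable tolerances. View the unmatched molecules, then reject isostructurality for clear differences, or loosen the tolerances slightly and reassess for near misses.

For single-component crystals of chalcones (elongated molecules) with small substituents, XPac and 20-molecule overlays broadly agree on which structures are similar. Performance on compact molecules, other scaffolds, salts, solvates and cocrystals isn't established, nor is it established that 20 or 30 molecules always suffice. The usual tests remain enough for narrower claims. Visibly different packing in the best 15-molecule overlay rules out isostructurality, although a low count alone does not. An inspected XPac match supports a shared chain or layer.

If XPac's 3-D match includes every molecule and a complete overlay visibly superimposes beyond a double layer, report the crystals as isostructural, stating the atoms, tolerances, number matched and root-mean-square deviation. If the stacking or the intervening molecules clearly differ, report only the shared layer or subset.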